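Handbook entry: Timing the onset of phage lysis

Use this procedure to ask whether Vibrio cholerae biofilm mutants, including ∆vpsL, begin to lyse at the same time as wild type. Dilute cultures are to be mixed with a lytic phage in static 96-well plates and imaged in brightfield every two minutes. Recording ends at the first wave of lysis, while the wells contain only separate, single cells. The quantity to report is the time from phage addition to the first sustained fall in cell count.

Most people would first threshold the images, count the dark cells and look for the drop. That is the right approach here.

Extra care is needed when dark objects in infected cultures are reported as biofilm. With at least one lytic phage, some biofilm-defective V. cholerae mutants, including those without the matrix polysaccharide VPS, form aggregates that wild type does not. For that work, an infected VPS-null strain shows whether the software counts them. This recording ends while cells are still separate, and nothing that forms afterward can change a lysis time already recorded.

1. Grow all strains to the same growth phase and dilute them to the same density, because physiology and cell number affect infection timing.

2. Prepare replicate wells with and without phage for each strain. The uninfected wells reveal count changes caused by settling, growth or focus drift.

3. Add the same phage dose to each infected well and note the time, so that pipetting order does not appear as a strain difference.

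4. Hold temperature, illumination and focus constant while imaging. Temperature affects the infection cycle, and the optical settings affect cell detection.

5. Correct the background and apply one threshold to all wells. Check a few frames by eye to confirm that intact cells are detected.

6. Plot the count against time for each well. Define onset beforehand, for example as the first of three successive falling counts with no matching fall in the uninfected wells. This keeps one noisy frame from setting the answer.

7. Repeat with independent cultures and report each strain's onset with its spread. The two-minute frame interval limits how finely you can time a single well.

Treat ∆vpsL as one more test strain, and compare onset times using the ordinary thresholded counts, with no aggregate filter.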